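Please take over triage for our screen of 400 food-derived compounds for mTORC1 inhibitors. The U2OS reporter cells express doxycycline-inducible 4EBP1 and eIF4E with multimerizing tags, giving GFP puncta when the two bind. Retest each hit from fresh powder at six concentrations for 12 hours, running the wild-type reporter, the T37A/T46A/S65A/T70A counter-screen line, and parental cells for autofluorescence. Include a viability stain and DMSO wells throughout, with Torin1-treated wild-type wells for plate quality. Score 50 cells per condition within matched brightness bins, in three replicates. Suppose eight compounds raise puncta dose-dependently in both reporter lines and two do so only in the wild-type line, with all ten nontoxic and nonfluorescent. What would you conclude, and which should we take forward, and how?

The tempting reading is that the two wild-type-only compounds inhibit mTORC1 and the other eight are artifacts. Toxicity and autofluorescence are already excluded, fresh powder makes degraded stocks unlikely, and brightness matching largely deals with altered reporter expression. What remains is whether the mutant line can bear the weight of rejecting eight compounds.

A counter-screen works when it responds to artifacts but ignores true inhibitors. This mutant cannot be phosphorylated at the four sites, so it should bind eIF4E constitutively and start with abundant puncta. A ceiling could make a nonspecific compound look selective, although eight dose-dependent increases show that there is some headroom. More troubling, I have Torin1 only in wild-type wells, so I haven't established that the mutant ignores mTOR inhibition. Twelve hours of inhibition changes translation, cell size, crowding and competition from endogenous 4EBPs, any of which could alter condensation at matched brightness. I can't confidently predict the direction. The eight may well promote clustering independently of mTORC1, but I risk discarding real inhibitors on an untested assumption.

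The two selective compounds appear to need the phosphorylation sites, which is encouraging, though phosphatase activation or upstream signalling could do the same. More imaging of these compounds would not settle either question, and ten is few enough to check directly.

I'll take the two forward as provisional leads and hold the eight while I run a Torin1 dose series on both lines under the same 12-hour conditions. I'll then immunoblot treated parental cells for phospho-S6K T389 and phospho-4EBP1, with their totals, at 2 and 12 hours against DMSO and Torin1. If Torin1 does not raise mutant puncta, only the two go onto those blots and I deprioritize the eight. If it does, the counter-screen cannot discriminate and all ten go on. Compounds that lower both endogenous phosphorylations advance as mTORC1 pathway inhibitors.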